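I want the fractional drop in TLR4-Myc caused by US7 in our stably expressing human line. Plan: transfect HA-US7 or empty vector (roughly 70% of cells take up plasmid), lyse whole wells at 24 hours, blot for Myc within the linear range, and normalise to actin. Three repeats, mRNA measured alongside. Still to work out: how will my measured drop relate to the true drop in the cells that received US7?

Every cell in the stable line contributes TLR4-Myc, but only about 70% receive US7. The lysate therefore averages affected cells with a 30% share that keeps its receptor. If recipients lose a fraction d, the actin-normalised signal relative to empty vector is 0.3 + 0.7(1 − d), or 1 − 0.7d.

This assumes that recipients would otherwise supply 70% of the signal. Selective death of US7-expressing cells would lower their share, but the loss would have to be substantial: killing a tenth of them only moves it to about 68%. Heavy loss by 24 hours is unlikely and would be visible. A tagged, overexpressed receptor might also be handled differently from native TLR4, but TLR4-Myc is itself the quantity of interest, so that does not affect this calculation.

The measured drop should be about 0.7 times the true average drop in recipient cells at 24 hours, so divide it by the transfected fraction, ideally measured in each repeat. A measured 35% drop means roughly 50% in recipients, and even complete removal would appear as only about 70%. Any mRNA change is diluted in the same way.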